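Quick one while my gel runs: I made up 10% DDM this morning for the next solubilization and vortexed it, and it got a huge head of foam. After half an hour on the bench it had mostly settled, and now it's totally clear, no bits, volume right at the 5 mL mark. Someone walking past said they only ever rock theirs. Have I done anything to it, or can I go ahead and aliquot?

Your DDM is fine, so go ahead and aliquot. Vortexing only traps air and doesn't damage the detergent, and a clear solution at the right volume means it has dissolved at the intended concentration. People rock theirs mainly to avoid waiting for the foam to settle.

If any bubbles remain, spin the tube briefly, then invert it gently and freeze single-use aliquots at -20°C. Mix each one after thawing. Once your protein is in the detergent, do stick to rocking or rotating, because foaming can denature proteins.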